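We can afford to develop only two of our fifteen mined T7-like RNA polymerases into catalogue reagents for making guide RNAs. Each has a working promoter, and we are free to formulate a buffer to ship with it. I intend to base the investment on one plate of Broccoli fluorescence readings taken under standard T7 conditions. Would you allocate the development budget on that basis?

Read all fifteen at pH 6.5 as well as 7.5 before allocating anything, and shortlist on each enzyme's best result. Some mined T7 relatives light up the aptamer roughly two to six times as strongly at 6.5, so your single plate could undervalue them. Neutral pH is no substitute, as most of the benefit has faded by 7. Use a buffer that holds 6.5, which Tris does poorly.

Brighter wells don't guarantee more guide RNA. Transcribe a real guide at both pH values, compare equal volumes on a denaturing gel, and fund the two finalists with the best full-length yield.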